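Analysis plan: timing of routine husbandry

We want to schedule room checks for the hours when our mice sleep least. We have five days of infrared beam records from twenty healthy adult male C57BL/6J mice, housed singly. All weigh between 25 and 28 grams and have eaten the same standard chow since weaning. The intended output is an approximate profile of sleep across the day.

Beam scoring becomes unreliable when a comparison involves obesity or a recent diet change. It can hide the extra sleep of obese mice at cutoffs from 20 to 50 seconds, and diet can shift sleep separately from activity, so those questions need EEG. These animals are lean and have stayed on one chow, so the standard rule is suitable. We will score every interval of at least 40 seconds without a beam break as sleep, average each mouse's totals in two-hour bins, and schedule checks in the workable bin with the least estimated sleep.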